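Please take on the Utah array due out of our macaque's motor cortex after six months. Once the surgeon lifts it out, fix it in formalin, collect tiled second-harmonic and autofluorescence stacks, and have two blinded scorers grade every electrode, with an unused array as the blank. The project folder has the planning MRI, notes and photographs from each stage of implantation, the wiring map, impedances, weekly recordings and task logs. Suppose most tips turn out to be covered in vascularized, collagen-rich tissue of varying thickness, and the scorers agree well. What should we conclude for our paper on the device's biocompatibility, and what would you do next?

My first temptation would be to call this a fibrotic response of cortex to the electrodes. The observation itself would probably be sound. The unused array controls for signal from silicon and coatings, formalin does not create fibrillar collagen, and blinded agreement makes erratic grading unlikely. All those controls concern the specimen after it has left the animal. Could collecting it have put tissue where there was none in life? The shanks were pushed through pia, which normally contains both collagen and vessels. If that membrane stuck to the array and tore free, it might end up over the tips. I cannot say how likely this is, but second-harmonic signal alone would not distinguish it from scar.

The folder offers a test. Newly grown tissue has no reason to reproduce the vessels that lay on the cortex before insertion, so I would trace the vessels on the uncleaned array and compare their mirror image with the surgical photograph of that patch. Where the paths match, I would label the tissue pial and exclude it from fibrosis grading. I would then look up those channels, since large spikes late in the implant would argue that the tips had penetrated and were covered afterwards.

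Until then, the paper should describe collagen-rich adherent tissue of unknown origin, name displaced pia as a candidate, and make no claim of encapsulation.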